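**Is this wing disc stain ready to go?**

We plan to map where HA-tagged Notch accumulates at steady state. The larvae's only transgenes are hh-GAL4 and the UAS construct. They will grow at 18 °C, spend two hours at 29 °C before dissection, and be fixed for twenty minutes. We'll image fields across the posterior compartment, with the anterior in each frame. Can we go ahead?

**Best answer**

Antibody background is covered by your anterior cells, which don't express the tag.

A brief warming before fixation does resemble a timed induction, in which the first cells to respond can look quite unlike the steady state. With Gal80ts, two warm hours gives scattered single cells holding Notch in perinuclear endoplasmic reticulum, a starting point for a pulse-chase. Cells probably escape the repressor at different times.

But that requires a repressor, and your larvae have none. GAL4 works at 18 °C, so posterior cells will have been making Notch for days. Warming may raise output, but it starts no clock. Fix, stain and image your fields as planned.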